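Dim staining for the marker CD11b might persuade a hasty reader that macrophages carry little of it. Yet prolonged, warm digestion to release the cells from their dish lowers that signal, probably by cutting the protein. A harvest without enzymes exposes the difference.

An active preparation of the bacterial complex formate hydrogenlyase can deceive too. Purified under an oxygen-free atmosphere containing hydrogen, it retains hydrogenase activity but almost none of one loosely bound subunit, possibly because hydrogen weakens its attachment. The chemistry differs, but each preparation loses something vulnerable and still looks sound.

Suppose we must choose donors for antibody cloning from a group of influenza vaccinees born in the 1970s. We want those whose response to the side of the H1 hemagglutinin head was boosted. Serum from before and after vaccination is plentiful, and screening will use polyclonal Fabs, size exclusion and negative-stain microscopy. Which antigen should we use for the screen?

The screen scores only what is still attached after processing, so frail binding will read as no binding. Firmly held Fabs will make the particles look convincing, as the active enzyme does, while antibodies recalled from childhood probably wash away if they fit the antigen poorly. With the vaccine strain alone, we could reject the very donors we want.

The remedy here changes the binding partner, since a recalled Fab undetected on the vaccine antigen can show up on a strain like its original target. How often this matters is unknown. Prepare the vaccine H1, a 1977–1986 H1 and one from around 1999. Incubate about 500 µg of digest from each bleed with 10 µg of each antigen overnight, in separate tubes because the strains look alike. Shortlist donors whose site appears or increases, against their own baseline, on any antigen.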